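A polymer chemist would naturally assume that base-catalysed hydrolysis slows tenfold for each unit that the pH drops. Simple esters behave that way. But polymers of dimethylaminoethyl acrylate shed their side chains in mild acid far faster than this predicts, probably because neighbouring amino groups give each ester its own local environment.

Similarly, pure poly(lactic acid) forms disordered crystals below 100 °C. Blend in polyethylene glycol, and ordered crystals can grow there instead. These take more heat to melt, so an analyst who keeps the pure polymer's rule overestimates how much crystal is present.

Each rule silently carries the surroundings in which it was measured. Now try some biology.

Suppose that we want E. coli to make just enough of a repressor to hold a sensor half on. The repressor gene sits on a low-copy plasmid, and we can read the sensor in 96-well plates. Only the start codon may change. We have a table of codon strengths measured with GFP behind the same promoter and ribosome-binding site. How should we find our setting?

Notice that our numbers describe one molecule and would be applied to another. Such numbers make the newcomer look like the original, whatever has changed around the active spot. GFP is our simple ester or pure polymer, and the repressor's coding sequence supplies the new neighbours. Probably through mRNA folding and nearby alternative starts, those neighbours matter. Unlike the polymer errors, though, these run both ways, so we could overshoot or discard the very codon we need.

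Start-codon strengths can shift severalfold and change rank between genes, even with identical upstream sequences. So order primers with N at all three start positions of the repressor, and sequence the pool to check for even representation. Screen about 100 colonies for half-maximal sensor output, which gives a 99% chance of a hit if any three codons would serve. Then sequence, rebuild and retest the winners.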